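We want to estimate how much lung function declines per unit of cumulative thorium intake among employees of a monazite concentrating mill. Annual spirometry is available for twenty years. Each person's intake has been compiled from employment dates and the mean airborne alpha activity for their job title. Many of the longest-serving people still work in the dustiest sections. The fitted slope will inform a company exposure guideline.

The intake scale will be checked before any slope is fitted. If true intakes are three times those recorded, the effect per becquerel comes out three times too large. Uneven errors between jobs can also distort the curve.

First, we will rebuild the air estimates, verifying sampler efficiency for coarse dust, filter self-absorption, breathing rates and similarity within jobs. Groups with a geometric standard deviation of 2.5 or more will be reviewed.

Next, long-serving, highly exposed employees will provide repeated 24-hour urines for ICP-MS and undergo lung counting, wherever detectable signals are predicted. We will subtract the background in unexposed controls, then divide by the ICRP Type S prediction for 1 Bq/day over each person's employment. This gives mean daily intake for comparison with air estimates covering the same years. Results below detection will be kept as upper bounds.

Persistent discrepancies will be investigated and those individuals reassessed, without applying a blanket multiplier. Finally, we will fit lung function against cumulative intake, adjusting for age and smoking, and repeat the fit under alternative particle size, breathing route and dissolution assumptions.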